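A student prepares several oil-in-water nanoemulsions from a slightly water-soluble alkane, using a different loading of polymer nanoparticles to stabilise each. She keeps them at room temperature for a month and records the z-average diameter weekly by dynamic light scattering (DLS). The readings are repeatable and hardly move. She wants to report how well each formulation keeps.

**1. Do these readings show that the droplets barely coarsened?**

No. Such oils undergo Ostwald ripening, passing through the water from small droplets to large ones. Over weeks, the z-average can stay nearly flat while the distribution broadens or gains a second population. This has been established for only a few related systems, so she must check her own.

**2. What should she measure?**

She should follow fresh and weekly samples by analytical centrifugation, which separates droplets by size before detection, whereas DLS measures all sizes together. Creaming velocity v gives the diameter as d = √[18ηv/(Δρa)], where η is aqueous viscosity, Δρ the density difference and a the centrifugal acceleration. She should overlay the volume-weighted cumulative distributions and compare changes in mean, coarse tail and especially width with the scatter between replicates.

**3. What can she conclude from her existing files?**

A clear rise between initial and final polydispersity is evidence of broadening. If she saved only z-averages, she should report that they were unchanged within repeatability and that the extent of coarsening remains undetermined.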